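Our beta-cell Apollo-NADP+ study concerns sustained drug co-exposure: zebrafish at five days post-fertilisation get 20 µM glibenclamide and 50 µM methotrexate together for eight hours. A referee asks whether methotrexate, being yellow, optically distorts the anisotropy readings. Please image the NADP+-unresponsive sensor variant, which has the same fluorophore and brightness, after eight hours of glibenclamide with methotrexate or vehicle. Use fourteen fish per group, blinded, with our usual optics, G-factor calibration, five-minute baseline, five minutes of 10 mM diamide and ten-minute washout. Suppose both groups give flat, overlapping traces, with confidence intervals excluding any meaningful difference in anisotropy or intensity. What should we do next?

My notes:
The referee's question is whether the drug changes the light we collect independently of NADP+. Methotrexate absorbs mainly in the ultraviolet, with a tail into the violet, so some attenuation is conceivable depending on excitation. Simple absorption should dim both polarisations equally and cancel in the ratio. Added fluorescence would be more troublesome, because it would mix its own anisotropy into ours. Matching the fluorophore and brightness gives that background the same weight here as in the real sensor.

My main worry would be what collects in the larva over hours. Methotrexate can be retained as polyglutamates or converted to other coloured products, and prolonged treatment might alter tissue scattering or autofluorescence. A brief dip in the drug would miss all of that. These fish, however, get the full eight hours alongside glibenclamide, so whatever has accumulated by the time of the real measurement is present in the control too.

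Could something change during the recording itself? Diamide might alter endogenous fluorescence, and washout might remove drug from the light path. Both happen within the same twenty-minute sequence we normally use, and either would show as a step, a slope or a separation between groups. Flat traces are also what this variant should give under diamide. A constant offset could hide after baseline normalisation, but we are comparing anisotropy and intensity themselves, with the usual G-factor correction.

That leaves whether a null result is just an insensitive one. With fourteen fish per group, blinded, and intervals that exclude a meaningful difference, it is informative. The variant cannot tell us how methotrexate changes NADP+ metabolism, but that wasn't the objection, and a cuvette spectrum would be further from our conditions than these larvae are.

I'm confident this settles the optical question. Next I'll put the traces and intervals in a supplementary figure and draft the reply, stating that methotrexate caused no meaningful optical distortion under the study's exposure and imaging conditions. No further experiment is needed.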